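**Choosing a medium**

Pigment screens are meant to rank strains of the yeast *Malassezia furfur* by what they make from tryptophan. On traditional Tween 80 agar, a good producer can look poor, possibly because no sulfur is added. Providing the main raw material does not ensure that cells can show their capacity.

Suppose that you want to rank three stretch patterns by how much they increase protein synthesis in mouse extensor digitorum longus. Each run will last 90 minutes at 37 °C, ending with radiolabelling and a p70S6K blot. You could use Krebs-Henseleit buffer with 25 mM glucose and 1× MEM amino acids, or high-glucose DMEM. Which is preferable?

This is also a ranking by output, and a spare recipe can flatten such rankings by holding every candidate to the same nutritional limit. Amino acids in the buffer, like tryptophan in the agar, may not be provision enough. An effective stretch pattern could be discarded as weak.

Take DMEM. The buffer can leave stretch-induced synthesis undetectable even as mTOR signalling rises, so phosphorylation is no test of its suitability. The responsible ingredient is unidentified, and the yeast gives no reason to add sulfur.

1. Preincubate muscles for 30 minutes in DMEM under 95% O₂/5% CO₂.
2. Replace the medium every 30 minutes.
3. Label for the final 30 minutes in DMEM with 2.7 mM total phenylalanine and 10 µCi/mL ³H-phenylalanine.
4. Before ranking, verify that intermittent 15% stretch lifts incorporation above resting controls.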